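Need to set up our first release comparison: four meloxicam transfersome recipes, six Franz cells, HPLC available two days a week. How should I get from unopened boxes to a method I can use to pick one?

I'd allow five weeks: one for the assay and medium, one for a pilot and three for the comparison.

First, measure each cell's volume and orifice, check for leaks and practise filling without bubbles. Try a C18 column with roughly 60:40 methanol and pH 3 phosphate, detecting near 360 nm, and calibrate from 0.1 to 50 µg/mL. Assay each recipe and measure meloxicam solubility in pH 7.4 phosphate buffer. Choose a dose that keeps complete release below a fifth of saturation, avoiding surfactants and alcohol if possible because they disturb transfersomes.

Pilot with soaked 12 to 14 kDa regenerated cellulose at 32 °C and 600 rpm, using about 0.3 mL in covered donors. Run three cells of drug solution and three of your most lipid-rich recipe, sampling and replacing 0.3 mL at 0.5, 1, 2, 4, 6, 8 and 24 hours. Aim for 90 to 110% recovery from receptor, donor and extracted membrane. If the solution crosses slowly, the membrane may be limiting, so try 50 to 100 kDa. A much faster solution doesn't clear the membrane, because vesicles may stick to it and mimic slow release, changing your ranking.

Then do five runs in rotating positions, covering every recipe and the solution in triplicate on both cellulose and a second material of similar cutoff, such as polyethersulfone. Reject a membrane that combines slower release, longer lag and more retained drug for any recipe. Check that the one you keep passes no lipid, then do two more runs on it to give six replicates per recipe. Run just before your HPLC days, having checked that samples survive refrigeration.

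Choose on release, entrapment and size stability together. If skin delivery is the goal, compare the best two on skin, since the fastest release needn't give the best permeation.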